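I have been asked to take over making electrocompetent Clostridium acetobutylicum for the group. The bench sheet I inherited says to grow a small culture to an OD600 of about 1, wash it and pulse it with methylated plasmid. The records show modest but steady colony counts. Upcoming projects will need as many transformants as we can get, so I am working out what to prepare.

What stands out is that harvest density, which is late when yield matters. I will collect at OD600 0.2–0.25 and grow fivefold more culture to make up the biomass. Then I will wash twice in cold anaerobic sucrose-phosphate buffer, concentrate 200-fold and add DMSO to 10%, which reportedly allows freezing. The gain could be a thousandfold or more, perhaps because young cells admit DNA more easily. Since laboratories report mixed outcomes, I will compare transformants per microgram against our old preparation, with equal recovery times, before rewriting the sheet.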